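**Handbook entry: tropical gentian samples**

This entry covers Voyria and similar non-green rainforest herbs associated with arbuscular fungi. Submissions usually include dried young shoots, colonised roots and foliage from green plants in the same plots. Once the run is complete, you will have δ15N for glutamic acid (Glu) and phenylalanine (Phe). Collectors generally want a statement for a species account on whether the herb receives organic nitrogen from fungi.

1. Do not classify by Glu − Phe. Phe can rise roughly 10–20‰ above the fungus while Glu scarcely shifts, mimicking autotrophy.
2. Subtract local autotroph means from shoot values for each compound, because baselines vary between plots.
3. Subtract fungal values from shoot values likewise, to reveal the plant's own enrichment. Roots only approximate fungus.
4. Report support when both compounds clearly exceed the references and Phe shows the larger fungal offset, as fungal feeding predicts.
5. Cross-check with bulk isotopes, because these offsets are poorly established.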